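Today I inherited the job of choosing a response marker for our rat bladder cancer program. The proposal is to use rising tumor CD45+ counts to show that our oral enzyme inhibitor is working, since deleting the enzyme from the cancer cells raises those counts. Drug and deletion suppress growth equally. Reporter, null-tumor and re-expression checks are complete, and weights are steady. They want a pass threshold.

My threshold could point the wrong way. An oral drug exposes the immune system too, and may shrink tumors while reducing leukocytes, with all those checks intact. Reports are few and conflicting, so I need our own day-five CD45+ counts per milligram against vehicle. I also need intervention-to-control volume ratios for drug and deletion in normal and Rag2-deficient animals. If only deletion's ratio approaches 1 without T and B cells, the drug works differently. I will adopt the marker only if infiltration direction and immune dependence both agree.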